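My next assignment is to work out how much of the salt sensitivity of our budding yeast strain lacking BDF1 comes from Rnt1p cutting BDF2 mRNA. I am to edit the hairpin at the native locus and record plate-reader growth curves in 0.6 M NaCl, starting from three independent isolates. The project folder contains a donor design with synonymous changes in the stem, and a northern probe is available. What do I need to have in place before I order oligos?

I should make the in-frame deletion of four codons at the hairpin tip my main allele. It gives substantial rescue in exactly this background and salt concentration.

The design in the folder is tempting because it preserves the protein, and it would pass my northern with no detectable cleavage product. But the synonymous hairpin edit in BDF2 creates a 3′ splice site that the cell uses, and it rescues only partly, less than the deletion. The likely explanation is that more transcripts are spliced and then degraded. With that strain alone, I could underestimate cleavage while believing every control had passed.

First, I'll build the deletion in the strain lacking BDF1 and sequence the locus in each isolate. I'll leave the upstream 5′ splice site intact. Mutating it brings the substitution's rescue up to about the deletion's level, but it also removes native splicing and blocks a second decay route, so I could no longer credit the benefit to cleavage alone.

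Second, I'll check for loss of the cleavage product, with unedited BDF2 as the comparison.

Third, I'll run the deletion isolates and their parent on the same plate, with and without 0.6 M NaCl.

Fourth, if we also want the synonymous strain, I'll grow it in that same run. I'll inspect its edit and flanks for new 3′ splice site motifs just after a pyrimidine-rich tract. Then I'll do RT-PCR from upstream of the 5′ splice site to beyond the edit and sequence the products to see which junctions form.

When writing up, I need to allow that losing four amino acids might change Bdf2's stability or activity, so a gap between the strains won't by itself tell me which allele is responsible. Even so, weak rescue by the substitution is no reason to dismiss cleavage. The deletion donor goes on today's order.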